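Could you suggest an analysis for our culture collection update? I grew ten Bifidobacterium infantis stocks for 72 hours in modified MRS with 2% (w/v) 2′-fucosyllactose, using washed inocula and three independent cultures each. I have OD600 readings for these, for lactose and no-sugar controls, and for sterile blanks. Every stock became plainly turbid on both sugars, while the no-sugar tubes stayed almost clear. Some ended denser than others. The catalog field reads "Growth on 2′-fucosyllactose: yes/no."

Most people would start by comparing each stock with its own no-sugar control, and that is the right analysis here.

A single reading at 2% becomes a problem when it is used to grade strains or estimate their best yield. Biomass can decline at higher oligosaccharide concentrations, so those purposes call for a series reaching well below 2%. Your catalog asks only whether growth occurs, and every stock clearly grew. Finding a higher yield at another concentration would leave each answer unchanged.

You can finish with the data you have.

1. Check that the sterile blanks stayed clear, and subtract the appropriate blank from each reading.
2. Confirm from the lactose readings that each inoculum was viable and that the medium supported it.
3. For each independent culture, calculate net growth as corrected OD on 2′-fucosyllactose minus corrected OD without sugar. This accounts for growth on the base medium and any nutrients carried over.
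4. Look at all three differences for each stock, and calculate their mean and standard deviation. Apply your collection's usual criterion for a positive result, checking that the differences stand well clear of the variation among controls.
5. Review the routine purity and identity records, so that the growth can be assigned to the listed organism.
6. Enter "yes" for each stock that passes. From your description, that should be all ten.
7. Store the readings with the medium, substrate concentration, supplier, temperature and incubation time.

A suitable note would read, "Growth clearly exceeded the no-sugar control after 72 hours in modified MRS containing 2% (w/v) 2′-fucosyllactose."

The differences in density among the stocks play no part in this entry, and you do not need to explain them or turn them into grades. No further cultures are required to complete the update.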